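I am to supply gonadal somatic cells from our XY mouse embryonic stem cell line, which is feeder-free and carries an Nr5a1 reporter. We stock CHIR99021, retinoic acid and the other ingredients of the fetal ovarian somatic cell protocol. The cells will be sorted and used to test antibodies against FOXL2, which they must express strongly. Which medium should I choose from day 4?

Contaminating fibroblasts would be the common concern, but this line grows without feeders.

What gives me pause is using an inducer that also favours one of two later fates, since its influence may survive a medium change. Here the early WNT activation may be why even XY cells emerge with high Foxl2 and little Amh. For someone wanting Sertoli-like cells, that is a failure, corrected by adding 20 μM IWR1 on day 4 while retaining BMP4.

My recipients, however, want FOXL2, and the unmodified protocol gives Foxl2-high cells from XY lines. IWR1 would lower the very marker they need. I will use the ordinary day 4 medium, with 20 ng/mL BMP4 and 2 ng/mL FGF9, and sort the Nr5a1-positive cells.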